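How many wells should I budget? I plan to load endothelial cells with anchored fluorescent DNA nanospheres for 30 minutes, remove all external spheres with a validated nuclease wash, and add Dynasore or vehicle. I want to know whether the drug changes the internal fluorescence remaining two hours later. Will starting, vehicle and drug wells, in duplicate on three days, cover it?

The count depends on whether a second process feeds your readout, because a blocker that touches two gets their combined effect assigned to one. In blood clotting, for instance, GsMTx-4 inhibits an ATP receptor as well as force-sensitive channels, so separating them takes extra groups.

With nanospheres, that second process is usually attachment. Endocytosis inhibitor pretreatment can lower binding, even through synthetic anchors, making entry look more strongly blocked than it is. But this requires particles that have yet to bind or enter. Yours are all inside before the drug arrives, and the external supply is gone.

Your eighteen wells therefore cover the comparisons you need. Subtract background, express the remaining fluorescence per cell as a fraction of that day's starting value, and average the duplicates. Then compare drug with vehicle, treating days as your replicates.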